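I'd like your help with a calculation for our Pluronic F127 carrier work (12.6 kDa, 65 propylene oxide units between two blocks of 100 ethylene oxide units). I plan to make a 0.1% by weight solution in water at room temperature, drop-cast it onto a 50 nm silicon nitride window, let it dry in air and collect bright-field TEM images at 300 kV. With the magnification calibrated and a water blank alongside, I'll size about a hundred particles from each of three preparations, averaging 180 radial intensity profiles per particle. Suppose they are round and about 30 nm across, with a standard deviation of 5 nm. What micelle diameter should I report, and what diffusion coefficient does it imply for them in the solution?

F127 forms micelles when its propylene oxide blocks dehydrate and cluster inside a water-swollen ethylene oxide corona. They exist in equilibrium with free chains, and that balance depends steeply on concentration and temperature. Near 25 °C the critical micelle concentration is roughly several tenths of a percent to 1% by weight, with some spread by method and batch, and it rises in a cooler room. Your 0.1%, about 80 µM, is probably below it, so I'd expect mostly single chains.

Now, what happens as the drop dries? The polymer concentration climbs through the micellisation threshold and on to a solid deposit. Chains can assemble along the way, and then the coronas collapse, the objects flatten and the ethylene oxide may crystallise. If drying merely shrank existing micelles a little, we could live with an approximate size. Here it can create the very particles you measure. Three preparations could agree nicely because they all dried the same way, and neither the blank nor the radial averaging would reveal that.

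So I would report 30 ± 5 nm (mean ± SD) as the diameter of dried F127 features on silicon nitride, and give no solution micelle diameter or diffusion coefficient from these images. Stokes–Einstein, D = kT/(3πηd), gives about 16 µm²/s for a 30 nm sphere in water at 25 °C, but it needs the hydrodynamic diameter of something present in the liquid. Free chains, roughly 6 nm across, would diffuse at around 80 µm²/s, five times faster.

To get the real value, run diffusion NMR or dynamic light scattering on the 0.1% solution at a controlled temperature. If you want micelles, try 1–2% at 37 °C, where I'd expect hydrodynamic diameters of roughly 20–25 nm, and check whether they survive dilution to your working concentration.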